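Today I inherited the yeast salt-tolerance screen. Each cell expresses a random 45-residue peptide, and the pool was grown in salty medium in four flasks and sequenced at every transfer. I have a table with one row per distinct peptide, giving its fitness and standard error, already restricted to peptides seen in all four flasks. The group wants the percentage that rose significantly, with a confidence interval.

I should cluster the peptides by similarity before counting anything. Mutation during propagation creates near-identical relatives that clear read filters and reach all four flasks. One family could fill a fifth of my table, skewing the percentage and making its interval too narrow.

I'll count pairwise mismatches, flanks included, and apply single linkage at a cutoff where membership is stable. Each family's member with the smallest standard error will represent it. My percentage and binomial interval then come from significantly rising representatives out of all detected families.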